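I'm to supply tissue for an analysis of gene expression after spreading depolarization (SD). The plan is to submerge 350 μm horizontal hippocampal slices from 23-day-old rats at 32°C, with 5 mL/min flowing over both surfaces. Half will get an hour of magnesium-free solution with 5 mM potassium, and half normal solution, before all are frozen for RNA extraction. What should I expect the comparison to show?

The tubes will be labelled with an event, although all I control is an exposure. That works only if the exposure reliably produces the event in this particular material. A treatment that earns its reputation in one preparation may do something else in another, and an endpoint assay won't announce the substitution.

Here the exposure is magnesium removal, and the material is submerged rat hippocampus. About three quarters of such slices develop seizure-like events, and few if any develop SD, even at this age and with this flow. So I should expect any expression changes to reflect seizure-like activity and the solution itself. We could get a convincing list of activity-dependent genes and wrongly report it as the signature of SD.

Whether this medium yields SD is mostly a matter of species and chamber, though nobody has established why. I'll ask for mice and keep flow on both surfaces, which should give SD in about four slices out of five, compared with one in five under top flow alone. Even then, each slice needs a DC electrode in CA3 and transmission imaging throughout the hour. Only those with a shift of about −3 mV and a spreading wave will go into the SD tubes, and I'll note their seizure-like events and the time from SD to freezing. If the analysis has to be in rat, I'll trigger SD with focal potassium and confirm it before freezing.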